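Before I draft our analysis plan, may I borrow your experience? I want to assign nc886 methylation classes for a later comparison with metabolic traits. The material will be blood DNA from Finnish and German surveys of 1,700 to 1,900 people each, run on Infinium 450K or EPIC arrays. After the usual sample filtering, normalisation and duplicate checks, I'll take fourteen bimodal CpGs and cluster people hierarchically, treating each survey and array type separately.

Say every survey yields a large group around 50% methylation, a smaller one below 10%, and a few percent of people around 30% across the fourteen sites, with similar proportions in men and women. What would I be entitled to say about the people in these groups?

Let's start with two alleles per cell. At nc886, the maternal copy is usually methylated and the paternal copy is not, giving us about 50%. With neither methylated, we get background readings. A value of 30% suggests that roughly three-fifths of cells retain the mark, or that it is incomplete.

Could the array manufacture that middle group? We would need a shift of about twenty percentage points across fourteen probes in selected people, whereas ordinary technical scatter is roughly a few points. A variant under one probe wouldn't move the rest, and general probe bias would move everyone. Sample mixing would have to approach half and half, survive filtering and recur in every survey. With duplicates checked and array types analysed separately, an artefact is unlikely.

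So we can describe a majority with methylation consistent with imprinting, a non-methylated minority, and a small, real intermediate group, with no evident sex difference. These are reasonable classes for the metabolic comparison, and we should keep the intermediates separate. The labels describe blood DNA. Maternal origin comes from the known biology of the locus, and mosaicism is the likely explanation for the intermediates, although the arrays measure neither directly.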